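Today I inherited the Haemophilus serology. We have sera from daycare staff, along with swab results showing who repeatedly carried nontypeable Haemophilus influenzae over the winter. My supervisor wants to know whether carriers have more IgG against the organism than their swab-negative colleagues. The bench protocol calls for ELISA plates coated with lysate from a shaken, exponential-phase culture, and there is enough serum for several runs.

What did these people's immune systems actually see? Probably bacteria clustered on mucosa, making different proteins from cells in a flask. With pneumococcus, carriage antibodies recognize biofilm lysate more strongly, so broth lysate can make distinct groups look alike. That evidence is thin, and I will have to test whether it extends to Haemophilus.

My first job is to stain washed static cultures with crystal violet and choose a strong biofilm former, since a weak one could make the comparison uninformative. I'll grow that isolate in our Haemophilus medium both as an adherent layer and to mid-log, lyse the two harvests the same way, and match protein by BCA and gel. Each gets its own wells at 2 µg/mL.

Every serum goes on both at an unsaturated dilution, alongside negative controls. I'll subtract background, compare the groups on each coating, and calculate biofilm divided by broth wherever the denominator is clearly above zero. If I ran only the bench protocol and found nothing, I couldn't tell similar responses from missing antigens.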